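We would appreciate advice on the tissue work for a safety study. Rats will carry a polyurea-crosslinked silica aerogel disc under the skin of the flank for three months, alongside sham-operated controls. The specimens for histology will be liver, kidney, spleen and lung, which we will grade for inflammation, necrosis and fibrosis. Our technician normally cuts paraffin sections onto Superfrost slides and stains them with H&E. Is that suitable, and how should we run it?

Your discs will be in the flank, while every section will come from an organ with no implant in it. Routine H&E on your Superfrost slides is therefore the right choice.

Slide choice becomes a problem when the section passes through the aerogel itself. In 5 µm paraffin sections of rat tissue, the material adheres poorly to Superfrost, silane and poly-L-lysine and readily detaches early in staining. That work calls for egg albumin-coated glass. Your grades depend on ordinary organ tissue, with no disc or disc boundary to keep on the slide, so you need neither albumin nor a coating trial.

I would run it as follows.

1. Collect the four organs in the same order from implanted and sham animals. Note their gross appearance and sample the same regions each time.

2. Trim the pieces to about 3 to 4 mm thick. Fix them promptly in at least ten volumes of 10% neutral buffered formalin for 24 to 48 hours. Gently inflate the lungs with fixative before immersing them.

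3. Dehydrate, clear and embed in paraffin on your normal schedule.

4. Cut sections at 4 to 5 µm, mount them on Superfrost slides and dry them as usual.

5. Dewax, rehydrate, stain with H&E, dehydrate, clear and coverslip. Include both groups in each staining run.

6. Check for folds, tears and uneven staining, and recut any section that is hard to read.

7. Have a pathologist grade coded slides for inflammation, necrosis and fibrosis, using scales agreed beforehand.

8. Compare the incidence and severity of findings between groups, organ by organ, with each rat counted once.

Tell your technician to go ahead with the standard protocol and the slides already in stock.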